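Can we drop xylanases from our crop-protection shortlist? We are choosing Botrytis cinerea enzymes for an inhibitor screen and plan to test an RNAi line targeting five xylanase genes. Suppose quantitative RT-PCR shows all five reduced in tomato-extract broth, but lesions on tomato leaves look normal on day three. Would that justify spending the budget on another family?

You could discard a useful target without ever having switched it off. In Botrytis, broth silencing of five xylanases shrinks to three in tomato leaves, with the other two overshooting wild-type expression. That excess might mask a defect.

Extract RNA from day-three lesions of your line and an empty-vector control, in biological triplicate. Quantify each gene separately, using primers outside the construct. Normalize to stable fungal references, then divide by the control's value.

If even one gene is unsuppressed, normal lesions cannot show that the family is expendable, so keep it on the shortlist.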